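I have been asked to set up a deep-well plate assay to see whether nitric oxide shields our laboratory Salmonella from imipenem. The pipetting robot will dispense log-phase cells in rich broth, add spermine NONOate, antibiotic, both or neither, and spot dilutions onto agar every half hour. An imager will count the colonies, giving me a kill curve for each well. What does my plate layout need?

Each curve will come from cells responding to NO in whatever medium I feed them. With Salmonella, at least in one strain, a dose that hardly helps in rich broth lets most cells survive in minimal glucose medium. More broth wells or time points won't reveal that. Better preserved proton motive force in broth is the likely reason, but I can't exclude more complete growth arrest in minimal medium.

I'll give half the plate to cells grown and treated in minimal glucose, repeating all four arms. I'll compare survival with and without donor within each half and attach the medium to each conclusion.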